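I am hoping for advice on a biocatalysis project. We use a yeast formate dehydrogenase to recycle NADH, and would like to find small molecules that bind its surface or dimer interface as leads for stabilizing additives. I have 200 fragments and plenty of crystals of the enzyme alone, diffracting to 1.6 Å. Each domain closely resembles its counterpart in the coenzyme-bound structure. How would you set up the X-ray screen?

Co-crystallize the enzyme with saturating NAD and screen those crystals. You do not need the cofactor pocket, and leaving it empty may let nearby loops vary between crystals. PanDDA reports deviations from average density, so that variation can flood your results with false events despite excellent diffraction and familiar domains.

Compare density and B-factors around the NAD site first, keeping the holo default if in doubt. Start with 5 mM NAD before setting drops, and raise it until L/(L + Kd) exceeds 0.95, where L is the free concentration in the drop. Weak binding could demand considerably more. Exclude formate and inhibitors.

Verify cofactor density and loop order after a mock soak, adding NAD to the soak if necessary. Then pilot about 40 solvent-only crystals alongside a few fragments. If loop events recur, complete the ground-state model, and reconsider the state if they continue. Experience behind this advice is slim, so trust the pilot, including a clean apo one.

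Finally, inspect extra density beside convincing hits, and measure stabilization separately.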